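Anion exchange is meant to concentrate proteoglycans, proteins bearing charged sugar chains, from tissue extracts. It holds them by those chains. In diseased aorta, however, some have been cut, and the sugarless pieces leave the column early. Analysing only the tightly bound fraction understates those pieces.

Sequence filtering is meant to tidy a census of food bacteria. Primers for the marker gene gyrB also copy a relative, parE, which supplies most reads from certain species. Delete parE as off-target, and those species look scarce. In both cases, the cleanup discards a particular class of the thing being counted.

**Exercise**

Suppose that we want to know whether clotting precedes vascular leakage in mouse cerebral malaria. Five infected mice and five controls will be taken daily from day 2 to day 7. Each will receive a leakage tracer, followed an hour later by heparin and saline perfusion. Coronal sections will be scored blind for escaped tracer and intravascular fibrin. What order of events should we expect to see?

**Solution**

Here too, something is thrown away before measurement, and what stays is whatever holds on best. Perfusion acts as the column or filter. Lodged thrombi are retained, while loose coagula correspond to the sugarless pieces and deleted reads. Tracer already in the tissue largely stays put. Expect a bias toward "leakage first", whatever the true order.

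This model's earliest coagula are mobile and short-lived, appearing in live images on day 3, when perfused sections show little. Washout is the probable reason. To order the events, time clotting without heparin or perfusion. Label fibrinogen fluorescently and plasma with Evans blue, then record through thinned skull for 15–45 minutes in infected and control mice. Compare the first leakage with the first bright coagula, including those that move.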